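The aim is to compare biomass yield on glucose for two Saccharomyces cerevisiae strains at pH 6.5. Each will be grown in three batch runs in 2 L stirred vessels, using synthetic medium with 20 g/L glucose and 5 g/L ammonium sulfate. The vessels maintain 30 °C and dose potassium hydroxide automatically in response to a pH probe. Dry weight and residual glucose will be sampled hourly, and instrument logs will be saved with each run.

The standard ammonium medium will be used unchanged. Acid released during ammonium assimilation becomes a problem when a batch culture cannot be titrated, as in an unattended flask. In that setting, splitting the nitrogen between ammonium sulfate and urea and adding dilute buffer limits drift without the growth penalty of strong buffering. Here, the controller neutralizes acid as it forms, so neither urea nor extra buffer is needed.

Probes will be calibrated before each run and checked against an offline sample. The logs will be inspected to confirm that pH stayed at the set point, and any run with a dosing failure will be reported and repeated.

For each run, total biomass formed will be plotted against total glucose consumed, correcting for sample withdrawal and the volume of base added. The slope before glucose exhaustion gives the yield in grams per gram. Later points will be excluded because they reflect growth on ethanol. The strains will be compared by the difference in mean yield and its 95% confidence interval, with each independent run counted as one replicate.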